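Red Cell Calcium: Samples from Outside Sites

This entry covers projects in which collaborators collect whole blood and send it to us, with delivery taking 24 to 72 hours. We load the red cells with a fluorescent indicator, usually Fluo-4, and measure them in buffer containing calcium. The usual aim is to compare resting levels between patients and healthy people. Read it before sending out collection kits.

1. **Supply citrate-phosphate-dextrose-adenine (CPDA) tubes and require a complete fill.** They provide fuel that plain citrate lacks, and chelation scarcely alters the resting signal.
2. **Require prompt refrigeration and transport at 4°C, with cold packs kept off the tubes.** Ambient heparin seems gentler, but warm cells in heparin or EDTA starve, leak calcium and read falsely high.
3. **Include a healthy sample with matching handling.** It helps reveal transport damage.
4. **Wash and load with glucose and calcium, then wait a fixed time.** Choose it from the plateau of a time course, because returning calcium can briefly overload cells.
5. **Record percent hemolysis.** Use 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. Lysis can hide abnormal cells.
6. **Validate each project beforehand.** Results elsewhere are inconsistent, and diseased or cold-sensitive cells may behave differently. Test patients and controls fresh and daily for three days, shaking the stored tubes intermittently. Divide by each donor's fresh value. Unless drift is small against the expected effect, arrange fresh measurements.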